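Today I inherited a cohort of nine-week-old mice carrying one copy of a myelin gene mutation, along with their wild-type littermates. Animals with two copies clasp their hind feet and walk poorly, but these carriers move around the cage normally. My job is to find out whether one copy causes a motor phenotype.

Most people would lift each tail for half a minute and score clasping. That could fool me, because mild neuropathy may leave the legs wide for two minutes and close them slowly afterward. Wild types generally stay wide for six.

With approval, I will film six uninterrupted minutes, stopping for distress. Blind to genotype, I will measure the hindlimb angle at 1–2 and 4–5 minutes, judging carriers against littermates mainly on the latter. Only one model supports those times, so I will also graph each minute.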